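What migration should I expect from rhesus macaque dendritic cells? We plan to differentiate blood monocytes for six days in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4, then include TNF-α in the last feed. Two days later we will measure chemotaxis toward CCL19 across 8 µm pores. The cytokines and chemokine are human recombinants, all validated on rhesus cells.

Most people would first query using human proteins on monkey cells, but your validation covers that. Look instead at the overlap between your two treatments. Cells respond to everything in their medium together, so a factor retained from differentiation can alter their answer to a later stimulus.

Your cells will meet TNF-α while still bathed in IL-4. In human monocyte-derived cells, that combination gives two- to threefold less CCR7 than IL-4 withdrawal does, with weaker T cell stimulation and sometimes little more than half the migration. Those estimates rest on one laboratory's work, and I can't give you a rhesus figure. I do suspect that your migration will be low, which could be mistaken for a species difference or a need for PGE₂.

With human cells, the remedy is to wash IL-4 away and mature with only GM-CSF and TNF-α. Even 1 ng/mL inhibits, so omitting it from the last feed is unlikely to suffice. Test this on each animal. Collect all the cells, wash two or three times in plenty of cytokine-free RPMI, and resuspend with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Return 25 ng/mL IL-4 to half. At 48 hours, compare CCR7 and five-hour chemotaxis, subtracting each half's own migration toward medium alone. If macaques share the effect, the half without IL-4 should do better on both, and you should make withdrawal routine.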